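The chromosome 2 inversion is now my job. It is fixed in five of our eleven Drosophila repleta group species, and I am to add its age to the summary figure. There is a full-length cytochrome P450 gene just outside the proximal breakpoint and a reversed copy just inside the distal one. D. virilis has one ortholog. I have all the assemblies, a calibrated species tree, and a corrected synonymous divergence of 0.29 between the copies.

I could turn 0.29 into an age immediately, but I would be assuming that staggered breaks produced the copy and the inversion together. An inversion cutting between older tandem P450s would leave this same picture. D. virilis is no protection, since a tandem pair could have formed after it diverged. Nor can I lean on parsimony, because breaks do land between duplicates too often to ignore. The evidence is too thin to supply a correction factor, so I need to work through this case.

1. I will locate the five carriers on the tree and read off two dates, their common ancestor and their split from the closest noncarriers. This bracket matters most, because it does not depend on how the copies arose.

2. I will align the two breakpoint regions with each other and with an uninverted chromosome, keeping the noncoding DNA. An arbitrary copied stretch with spacer and truncated or decayed genes would support staggered breaks. Two full-length P450s make me suspect the alternative.

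3. I will place the duplication on a gene tree containing neighboring P450s and the outgroup gene. I will also inspect the six uninverted species, where an adjacent pair would be strong evidence that duplication came first.

4. I will date the copies with T = K/(2r). Synonymous sites suit intact genes, and r is about 0.011 per site per million years, so 0.29/0.022 gives roughly 13 million years. That still needs an uncertainty interval.

5. If T fits the bracket and the structure indicates staggered breaks, I can use it for the inversion. If it is clearly older, the figure gets a bar for the bracket and a separate mark for the duplication.

6. Should both tree and structure prove uninformative, I will write that the inversion is at most about 13 million years old and that the duplication may predate it.

The legend needs two cautions. Gene conversion after the inversion would invalidate that maximum, and ancestral polymorphism could make the inversion older than its bracket.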